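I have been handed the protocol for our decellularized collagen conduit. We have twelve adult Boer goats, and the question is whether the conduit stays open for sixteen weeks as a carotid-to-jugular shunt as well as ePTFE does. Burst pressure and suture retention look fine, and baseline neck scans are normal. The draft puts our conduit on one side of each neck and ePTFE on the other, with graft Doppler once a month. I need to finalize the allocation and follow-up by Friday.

Pairing is tempting, but where does blood leave the head? It leaves through the very veins we would be sewing into. Either material can provoke narrowing near the venous anastomosis, so within about four weeks a goat could have both jugulars constricted. If collaterals cannot cope, the brain swells and we lose the animal, possibly before its first monthly scan.

So my main change is one graft per goat. The other jugular stays untouched, or gets a sham operation if we need a surgical control. I will randomize six goats to each material, three left and three right. That is a feasibility study, and a real patency comparison will need more animals. The grafted vein can still narrow, but the head keeps a healthy outlet.

If the team cannot give up pairing, I want neurological humane endpoints agreed first and a small group followed past week four. Enrollment would be n/(1 − p), for n finishers and a loss fraction p. Provisionally allowing one third, twelve finishers means eighteen goats.

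Either way, I will scan the grafts and both jugulars weekly. Narrowing on both sides is first a danger to the brain, so it means calling the veterinarian promptly and scanning more often, however lively the goat or good the flow. Head swelling, dullness, head pressing, ataxia, blindness or seizures are emergencies.

At necropsy I will section the venous anastomosis and outflow vein before blaming clot, since neointimal hyperplasia can close a graft by itself. Any early death also gets a brain examination. I will recalculate patency over all implants, because dropping goats lost to stenosis would flatter it.

These are reasoned precautions. The evidence is thin and differs between labs, so I will check our own scans for the problem and revise p from our losses.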